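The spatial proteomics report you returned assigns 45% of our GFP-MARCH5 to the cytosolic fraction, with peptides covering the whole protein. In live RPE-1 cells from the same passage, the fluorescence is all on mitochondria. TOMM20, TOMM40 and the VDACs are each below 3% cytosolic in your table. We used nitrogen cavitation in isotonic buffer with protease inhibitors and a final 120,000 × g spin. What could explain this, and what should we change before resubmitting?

My best bet is that MARCH5 left the mitochondria during fractionation, which it can do despite its four transmembrane segments. The clean TOMM and VDAC profiles argue against general outer membrane fragmentation but don't exclude selective release, and your imaging argues against a large soluble pool. A plausible but unproven cause is that the ATPase p97 extracts it after lysis, which protease inhibitors wouldn't stop.

Before resubmitting, compare cavitation buffer containing the p97 inhibitor NMS-873, starting at 10 µM, with vehicle alone, working quickly on ice. Don't pretreat the cultures, since that blocks real relocation. Clear nuclei, then spin at 3,000 × g and 120,000 × g. Blot equal cell equivalents of each fraction for GFP and MARCH5, beside cells lysed directly in SDS. Less soluble full-length protein with inhibitor points to release after lysis. If nothing changes, titrate it and test whether release grows as the homogenate stands.

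Also check whether the peptide coverage comes from the cytosolic fraction itself or is pooled across fractions, and that the 45% accounts for each fraction's total yield. Mostly GFP peptides in the cytosol, or a 27 kDa GFP band appearing only after fractionation, indicates tag clipping, which can happen despite inhibitors. In that case, quantify GFP and MARCH5 separately, work faster and include EDTA.

If full-length or laddered protein stays soluble, try 10 mM NEM, which blocks ubiquitination and p97. Alternatively, overexpression could produce an uninserted pool with unfolded or immature GFP, invisible by microscopy, so lower expression and compare with endogenous MARCH5 in parental cells.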